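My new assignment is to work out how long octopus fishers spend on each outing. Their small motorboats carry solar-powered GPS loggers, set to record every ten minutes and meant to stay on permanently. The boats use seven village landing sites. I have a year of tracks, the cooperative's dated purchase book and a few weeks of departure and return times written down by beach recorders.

The usual recipe cuts tracks wherever they enter a landing-site polygon, but that requires a fix inside it. If a logger dies on the way home and wakes after the next launch, I get one outing that includes a night ashore. Marking the gap as suspect still leaves two durations unknown.

So I'll ask whether each silence had room for a landing. With d1 and d2 as the distances to the site before and after, and v as cruising speed, spare time is gap − (d1 + d2)/v. I'll split where the boat was homeward bound, reappeared heading out and had time to unload. Each village needs its own thresholds, particularly where people fish just off the beach. The purchase book can corroborate the boat and date.

For fixes near shore, I'll put the return d1/v after the last one and the launch d2/v before the next, which keeps the night out of both outings.

I don't know how often these loggers lapse, so I'll tabulate gaps first and test my times against the beach records.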